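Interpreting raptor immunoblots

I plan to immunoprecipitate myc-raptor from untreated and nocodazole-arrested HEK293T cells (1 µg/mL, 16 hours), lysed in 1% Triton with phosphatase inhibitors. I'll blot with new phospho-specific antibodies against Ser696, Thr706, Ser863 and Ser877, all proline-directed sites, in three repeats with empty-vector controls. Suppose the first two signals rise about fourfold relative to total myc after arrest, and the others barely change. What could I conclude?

Let's follow the phosphorylated raptor from the dish. Arrested cells detach easily, so we should collect the floaters, although losing them would shrink the rise and could not create it. At lysis, the inhibitors protect the phosphates. Triton strips away mTOR and leaves some material in the pellet, but raptor is largely soluble and we capture it by its tag. Dividing by myc corrects for recovery, provided we include any mobility-shifted band.

At the blot, could the antibodies be reading other phosphorylated proline-directed motifs? Immunoprecipitation removes most competing proteins, and the empty vector reveals nonspecific bands. Another raptor site remains possible, but it would have to supply much of the signal despite different flanking residues. That is the less likely reading for sequence-directed antibodies, and the two flat signals argue against a general artefact. Since these antibodies are new, S696A and T706A mutants are the way to confirm the assignments.

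We can conclude that nocodazole arrest selectively increases raptor phosphorylation, most likely about fourfold at Ser696 and Thr706, with little net change at Ser863 and Ser877. This fits a mitotic proline-directed kinase such as CDK1, but does not establish the kinase, the absolute occupancy or any effect on mTORC1 activity.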